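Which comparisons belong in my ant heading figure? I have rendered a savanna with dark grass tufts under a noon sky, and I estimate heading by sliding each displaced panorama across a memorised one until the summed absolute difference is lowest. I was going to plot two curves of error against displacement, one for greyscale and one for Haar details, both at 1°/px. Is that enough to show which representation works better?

Bright sky against dark grass produces such large pixel differences that it can dominate your sum. The match then tends to track nearby tufts, your least stable landmarks. Haar details discard uniform sky automatically, so your two curves would mix that benefit with feature extraction.

The essential third curve is greyscale with the sky zeroed. Take your renderer's mask, check it visually, and apply `image[sky] = 0` to both memorised and displaced views. Leave the rest alone, and make sure sky-to-terrain contrast actually decreases. At your resolution, this can put pixels ahead of wavelets. Only call Haar better if it beats this curve.

Then make panels for 0.5, 1, 2 and 4°/px, starting with first-level vertical detail magnitudes. Look for a wavelet advantage at 0.5°/px, where faraway vegetation still yields strong coefficients. Blurring hands the influence back to close objects.

Summarise each curve by where 10% of locations exceed 22.5° of error, and check other thresholds. Evidence across habitats is thin, so retest with tilt, obstruction and different vegetation before generalising.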